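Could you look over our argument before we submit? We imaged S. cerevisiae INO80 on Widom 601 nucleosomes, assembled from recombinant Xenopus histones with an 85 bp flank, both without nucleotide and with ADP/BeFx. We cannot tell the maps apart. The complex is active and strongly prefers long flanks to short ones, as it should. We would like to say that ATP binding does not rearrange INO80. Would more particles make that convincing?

Spend the effort on new nucleosomes. Frog histones probably hold yeast INO80 mostly in a ground state, and more particles would mainly sharpen that state. Expect sliding to be roughly 40 to 50 times faster with yeast histones. Your flank control cannot reveal this, because the preference appears with either source.

1. Assemble octamers from yeast H2A, H2B and H3. This is the step that matters most. Keep your Xenopus H4, since yeast H4 is hard to make in bulk and the substitution affects rates by twofold at most.

2. Put old and new octamers on the same 85 bp flank DNA. Assay both under saturating, single-turnover conditions, such as 40 nM INO80 with 10 nM nucleosomes.

3. Work at 10°C, or reduce ATP from 1 mM to about 80 µM, treating both substrates alike. At 30°C the yeast reaction can finish before your first sample.

4. Fit the fraction remodeled to y = p + (y0 − p)exp(−kt), where y0 is the initial fraction, p the plateau and k the rate constant.

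5. If the rates differ, introduce yeast H2A–H2B and yeast H3 separately, and see whether their fold effects multiply to the total. Each should supply only part of the gain.

6. Image the matched nucleosomes with and without ADP/BeFx. Pool the particles, classify them, and trace each back to its condition.

7. Compare nucleotide occupancy, ATPase lobe closure, DNA unwrapping and Arp8 module density. With the analog, look for closed lobes, more unwrapped DNA and a fainter module. Retain good particles that lack the module, as they may be the activated ones.

Faint density with an analog only suggests mobility, and its connection to faster sliding is a correlation. Until you have the new maps, claim only that you detected no change on Xenopus nucleosomes.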